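Can a weak mouse hang on as long as a strong one? On an upside-down grid it can, probably because the many bars let it rest, catch hold with its hind paws and coil its tail. Time to fall records none of this, and adding mice doesn't reveal it. In general, a score that can be earned by other means understates the loss of the usual means. Apply that idea to the following exercise.

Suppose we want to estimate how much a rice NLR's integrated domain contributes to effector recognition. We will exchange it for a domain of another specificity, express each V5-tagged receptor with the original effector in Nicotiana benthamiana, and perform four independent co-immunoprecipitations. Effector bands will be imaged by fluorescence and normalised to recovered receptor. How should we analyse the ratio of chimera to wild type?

The solution starts with what earns the score. Attachment at any point counts, so eliminating one point may leave plenty of signal. Band intensity is our hang time, the integrated domain our grip, and the other domains our hind paws and tail. A high ratio would suggest that the domain contributes little, even if recognition depends on it entirely. No statistical test repairs that.

An original effector can co-immunoprecipitate through the remainder of a swapped rice NLR, with no detectable binding to the purified replacement domain and no immune response. Add a receptor lacking the domain, its neighbours joined directly, to all four experiments. A band in that lane shows association that doesn't need the domain, so report the ratio only as relative association. To assess recognition, compare cell death for wild type and chimera with each effector and the helper NLR, alongside controls omitting effector or helper.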